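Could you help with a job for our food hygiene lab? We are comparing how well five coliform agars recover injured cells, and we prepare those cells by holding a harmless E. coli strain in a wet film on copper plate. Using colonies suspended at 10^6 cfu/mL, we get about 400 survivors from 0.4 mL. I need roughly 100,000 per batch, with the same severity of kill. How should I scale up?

Use 2.5 × 10^8 cfu/mL, since 250 times the input should leave about 250 times the survivors. Binding estimates suggest that crowded cells protect each other, but on copper metal, E. coli's log reduction barely changes across 10^5 to 10^9 cfu/mL.

Above all, keep your exposure time and continue harvesting colonies. Both matter more than density, and liquid-grown cells die less readily.

Evidence is sparse and varies between labs, so first compare low, middle and high densities simultaneously against inert controls, using three independent cultures and nonselective agar.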